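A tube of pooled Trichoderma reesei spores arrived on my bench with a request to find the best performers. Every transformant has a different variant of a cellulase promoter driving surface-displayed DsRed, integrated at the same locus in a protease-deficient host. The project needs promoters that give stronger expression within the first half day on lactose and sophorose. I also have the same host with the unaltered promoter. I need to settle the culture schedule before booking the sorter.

I should induce the spores for about 13 hours in 2% lactose and 0.003% sophorose and sort them as germlings, because that measures the response the project wants.

The protease-deficient host made me pause. When library members differ in degradation, glycosylation or metabolism, young germlings can all resemble the parent, probably because those processes only become limiting under heavy secretion. That is when three days on cellulose and a protoplast sort are worth the trouble. In my tube, though, every clone shares the protease defect. Only the promoter varies, and its early activity is the trait being requested. A late harvest could favor promoters that start slowly and finish strong.

So I will book the morning after an evening inoculation. I will run the unaltered promoter strain alongside, strain out clumps, and compare germlings of similar size so that faster growth does not pass for stronger expression. Then I will collect the brightest individually, let them sporulate, and repeat the short induction on each clone to see whether its advantage holds.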